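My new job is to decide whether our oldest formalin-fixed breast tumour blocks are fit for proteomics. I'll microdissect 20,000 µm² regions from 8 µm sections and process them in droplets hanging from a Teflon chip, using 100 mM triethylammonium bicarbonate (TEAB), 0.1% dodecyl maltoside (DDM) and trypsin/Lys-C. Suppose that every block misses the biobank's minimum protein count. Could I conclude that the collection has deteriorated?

I'd be judging material against an absolute threshold, using a preparation that borrows a protective additive from another kind of vessel. An additive that pays its way in one format can become a net cost where the loss it prevents is already small. Since every sample bears that cost, the shortfall looks like a property of the collection.

The borrowed ingredient here is DDM, which limits adsorption in plastic tubes. A droplet hanging from Teflon probably loses little that way, and in this format DDM can reduce identifications, with no beneficial low dose. Nobody knows why. It lowers surface tension, but it can also hurt when added after heating, so unstable hot droplets are unlikely to explain everything. My counts could therefore understate what the blocks contain, and I might write off a usable archive.

Before calling anything deteriorated, I need to see what it yields without detergent. The better starting point is 13 µL of plain 25 mM TEAB, which also brings my rather strong buffer down. Because laboratories differ on the DDM penalty, I'll run that buffer with and without 0.1% DDM on at least five matched regions each. I'll search the two sets separately and include reagent and empty-membrane blanks. If the detergent-free set does better, I'll grade all the blocks that way.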